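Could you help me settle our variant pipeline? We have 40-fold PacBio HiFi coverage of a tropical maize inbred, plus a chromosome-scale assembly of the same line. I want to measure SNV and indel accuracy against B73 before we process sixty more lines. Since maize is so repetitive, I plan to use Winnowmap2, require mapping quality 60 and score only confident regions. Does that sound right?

Start with minimap2 and run Winnowmap2 beside it. They tie in humans, but expect lower F1 from Winnowmap2 here. That ranking rests on thin evidence, and a minimap2-built truth set may bias it.

Your main risk is sequence that B73 lacks. Its reads settle on related repeats, even at quality 60 inside confident regions, and can make half your SNV calls false.

1. Align your assembly to B73 with minimap2 asm5, and take truth variants from one-to-one regions.
2. Run GATK HaplotypeCaller at ploidy 2. Drop calls with quality by depth below 2, or below 5 for single-base indels.
3. For both aligners at several depths, report precision P, recall R and F1 = 2PR/(P+R), separating SNVs from indels and detection from genotyping.
4. Simulate 10-fold and 30-fold reads from your assembly. Call with all reads, then with only those having over half their bases originating in one-to-one regions.

If filtering restores precision and extra depth stops hurting, mismapping is responsible. Try a closer tropical reference, and benchmark again before trusting it.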